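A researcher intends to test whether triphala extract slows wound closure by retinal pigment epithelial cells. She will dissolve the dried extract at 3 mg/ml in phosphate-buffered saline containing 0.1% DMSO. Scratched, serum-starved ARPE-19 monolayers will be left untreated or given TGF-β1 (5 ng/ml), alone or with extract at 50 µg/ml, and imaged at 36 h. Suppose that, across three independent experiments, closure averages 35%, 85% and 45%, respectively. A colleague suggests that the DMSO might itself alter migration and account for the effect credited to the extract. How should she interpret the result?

A scratch assay measures how quickly cells refill a cleared strip, which in serum-starved monolayers mainly reflects migration. A solvent can affect that process, but what counts is its concentration in the well. Here the 0.1% DMSO is in the 3 mg/ml stock, which is diluted 60-fold to give 50 µg/ml extract. The cells therefore see about 0.0017% DMSO, along with less than 2% added saline.

For the colleague's explanation to hold, that trace would have to nearly halve wound closure. Cultured cells routinely tolerate 0.1% DMSO, sixty times as much, and marked effects on movement generally need concentrations approaching 1% or more. Although the TGF-β1-only wells contain no DMSO, the mismatch is far too small to account for a difference of this size.

She should attribute the effect to the extract. TGF-β1 raised closure from 35% to 85%, a gain of 50 percentage points, and adding extract brought it down to 45%. The extract thus removed 40 of those 50 points, or about 80% of the induced increase, leaving closure only 10 points above the untreated level. Provided the three experiments agree reasonably well, she can conclude that triphala extract at 50 µg/ml substantially slows TGF-β1-stimulated wound closure by ARPE-19 cells over 36 hours.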